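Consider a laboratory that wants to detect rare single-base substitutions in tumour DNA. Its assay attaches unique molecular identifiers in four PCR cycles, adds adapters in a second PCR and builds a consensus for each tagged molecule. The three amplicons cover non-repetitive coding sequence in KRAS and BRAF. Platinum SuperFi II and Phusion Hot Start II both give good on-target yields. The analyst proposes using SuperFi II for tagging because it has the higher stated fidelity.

Fidelity is a poor guide when the target is a short tandem repeat. There, strand slippage creates stutter, which can differ about twofold between similar proofreading enzymes and must be measured. These amplicons, however, contain no repeats, so an enzyme's stutter ranking does not apply. The errors that could mimic a variant are substitutions, which are exactly what fidelity predicts. The analyst should go ahead with SuperFi II, build consensus reads as planned, and set the calling limit from wild-type controls in the usual way.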